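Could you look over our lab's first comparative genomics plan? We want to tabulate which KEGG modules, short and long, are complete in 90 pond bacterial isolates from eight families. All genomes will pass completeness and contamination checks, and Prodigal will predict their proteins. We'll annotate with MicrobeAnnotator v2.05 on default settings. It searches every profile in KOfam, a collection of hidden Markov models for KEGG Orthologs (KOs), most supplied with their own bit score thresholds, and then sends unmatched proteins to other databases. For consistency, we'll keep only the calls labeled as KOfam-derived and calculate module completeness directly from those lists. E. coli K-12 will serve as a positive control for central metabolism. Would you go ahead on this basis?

Let's see what has to happen for a gene to become a tick in your table. Your genome checks limit missing and foreign sequence, and Prodigal generally handles bacteria well, so neither worries me much. Keeping only KOfam calls loses some divergent proteins that other databases would recover, but that is a reasonable price for a consistent standard.

Is it one standard, though? Every profile gets searched, and only most have thresholds. For those, a protein must clear a tailored score. For the remainder, the software has to discard the hits or apply some fallback, and I don't know for certain what this version does. If a missing threshold becomes zero or a permissive cutoff, weak similarities could become KO assignments. They would still carry the KOfam label and pass straight through your filter. If those hits are discarded, the same KOs would look absent everywhere.

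Next, the calls become presence lists and their scores disappear. One doubtful KO barely shifts the percentage for a long module, although it could fill the last gap. In a module with one or two steps, it can create the whole pathway. Because the error belongs to the profile, it could recur across all eight families and look like a shared adaptation to pond life.

Would E. coli catch that? Probably not, since recovering its central metabolism tests whether familiar genes are found. It says little about false calls for unusual pathways, and the contamination checks cannot help when the misassigned protein really belongs to the isolate.

So I'd go ahead with one change before calculating completeness. Join your calls to the threshold table from the KOfam release you used, and count only those that have a defined threshold and meet it. Treat KOs without thresholds as unknown, marking any module whose completeness depends on them as unresolved. I can't predict how many entries will change, but I'm confident the label alone is insufficient evidence, and this small filter protects your table whichever way the default behaves.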